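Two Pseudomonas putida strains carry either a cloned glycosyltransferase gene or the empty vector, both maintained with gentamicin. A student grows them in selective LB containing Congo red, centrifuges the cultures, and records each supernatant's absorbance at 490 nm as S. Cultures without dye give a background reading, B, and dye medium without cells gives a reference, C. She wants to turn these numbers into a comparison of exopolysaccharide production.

Added dye ends up dissolved, bound, or precipitated. S − B measures only dissolved dye, so if C represents the total, 100 × [1 − (S − B)/C] gives percent bound plus percent precipitated. This equals binding only when precipitation is negligible.

Gentamicin can precipitate Congo red, by an amount not yet quantified. Including it in C does not reliably cancel that term, because cells may change it. Therefore, select only in the overnights, resuspend in antibiotic-free LB, and repeat without gentamicin in cultures or controls. Confirm that incubated cell-free medium leaves no red pellet.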